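A protein seen in the chloroplast's fluid interior might be taken to belong there. In isolated leaf cells kept dark, however, one bound for the internal membranes can halt in that fluid, probably because insertion needs a proton gradient generated by light.

Similarly, a guide for the RNA-targeting protein Cas13 may seem badly designed when it scarcely affects a cytoplasmic message. Guides made from the usual U6 promoter remain mostly nuclear, and the same sequence can work better once exported. In both cases, an unfinished journey is misread as a property of the molecule.

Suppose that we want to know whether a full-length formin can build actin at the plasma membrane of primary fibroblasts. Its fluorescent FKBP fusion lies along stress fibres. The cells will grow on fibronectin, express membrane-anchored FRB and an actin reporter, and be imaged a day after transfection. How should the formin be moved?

Here too the readout presumes a completed journey. The formin corresponds to the guide, stress fibres to the nucleus, and the membrane to the place where activity is scored. If the fibres keep hold of it, a capable formin will appear idle. The obstacles differ, so the remedy must come from knowledge of formins: full-length DAAM1 hardly moves with rapamycin alone, apparently retained by actin, but relocates when actin is depolymerized.

Check for this in fibroblasts by giving rapamycin to cells that also express free FKBP in a second colour. If only free FKBP moves, combine 1 µM rapamycin with 500 nM latrunculin A as starting doses. Image each minute for roughly 15–20 minutes, until actin foci form and the fusion lines the membrane. Wash three times within three minutes in warm medium containing 1 µM rapamycin, and resume imaging immediately, since regrowth can start within two to three minutes.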